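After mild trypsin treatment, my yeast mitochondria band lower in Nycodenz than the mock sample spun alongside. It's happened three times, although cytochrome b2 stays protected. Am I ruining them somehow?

Probably not. Protected cytochrome b2 means the outer membrane is still keeping trypsin out, and a reproducible shift most likely reflects a change in buoyant density or sedimentation after shaving. Trypsin cuts surface proteins and tethers, which can release the lighter ER and other membranes that normally travel with mitochondria. Clumping or a difference in buffer composition could also move the band.

On the next prep, I'd check these in order:

1. Collect fractions across both gradients and blot for porin and an ER marker such as Dpm1 or, better after trypsin, luminal Kar2. Less ER in the lower band suggests that you simply have cleaner mitochondria.
2. Look at both samples under the microscope before loading. If the treated one is clumped, digest at a lower protein concentration and resuspend gently with a cut tip.
3. Match the sorbitol concentration, inhibitor and washes exactly, since osmotic shrinkage makes mitochondria denser. A control with trypsin premixed with soybean inhibitor should band with the mock if proteolysis causes the shift.

If the recovered band has lost Tom70 but retains cytochrome b2 and a matrix marker at mock levels, carry on and collect it where it runs. Should you need identical populations for comparison, purify on Nycodenz first, then split and digest.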